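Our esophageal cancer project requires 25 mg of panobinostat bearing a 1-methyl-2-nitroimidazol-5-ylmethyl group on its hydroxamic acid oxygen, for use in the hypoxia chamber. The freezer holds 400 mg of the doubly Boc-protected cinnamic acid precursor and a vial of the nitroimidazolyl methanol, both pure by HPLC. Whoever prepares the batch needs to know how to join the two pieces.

The hydroxylamine derived from this alcohol is unstable, which makes ordinary alkoxyamine coupling a poor choice.

1. Form the Boc-protected hydroxamic acid using carbonyldiimidazole and hydroxylamine hydrochloride, so the fragile intermediate is never needed.

2. Convert the alcohol to its chloride to make it reactive. Avoid contact with this potent alkylator.

3. Deprotonate the hydroxamic acid for 20 minutes with sodium hydride in dry DMF at −5 °C. Small, unheated batches limit the runaway risk.

4. Add the chloride and stir at room temperature for 18 hours. Reaction favors oxygen, giving about 70–85% before Boc removal.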